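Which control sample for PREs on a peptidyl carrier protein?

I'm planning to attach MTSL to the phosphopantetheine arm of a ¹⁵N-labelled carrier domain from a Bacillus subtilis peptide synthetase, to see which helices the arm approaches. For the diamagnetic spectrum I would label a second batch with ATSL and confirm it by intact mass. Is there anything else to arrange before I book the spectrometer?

Best answer: Get both spectra from the MTSL batch. On the arm of another carrier protein, mACP9, ATSL turns several amide peaks into pairs of similar height, including those with the strongest PREs. Neither partner matches the apo or holo peak, leaving your most informative residues without a sound reference. The mass is exactly as expected, so your check would miss it. Ascorbate-reduced MTSL on that same arm gives single, holo-like peaks. I can't say whether your domain will follow suit in either respect, hence step 5.

1. Label with a tenfold molar excess of MTSL for 16 hours at 20 °C, then remove free label.
2. Finish every paramagnetic experiment.
3. Add a fivefold molar excess of ascorbic acid from a 200 mM stock and wait two hours at 25 °C. Don't substitute DTT or TCEP, which cleave the label off.
4. Check the pH and make sure the recovering peaks have levelled off.
5. Overlay the HSQC on one of your domain without the probe, matching pH and temperature.

If you see single, full-strength peaks near their original positions, repeat your measurements on that tube and use it as your control.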